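Dear colleague,

An hour spent watching toads could persuade you that they don't mind a pesticide. They may divide that hour evenly between sprayed and clean ground, yet over a whole day spend far longer on the clean side.

Fly brains invite the same mistake. Potassium chloride turns on their activity genes later than light or heat stimulation does, for reasons unknown, so collecting at the usual hour yields little. In each case, the observer leaves before the answer arrives.

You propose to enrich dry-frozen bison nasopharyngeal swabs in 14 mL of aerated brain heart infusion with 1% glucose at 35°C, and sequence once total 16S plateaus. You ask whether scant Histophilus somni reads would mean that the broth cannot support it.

Your departure time is set by the crowd, and stragglers counted then will look like nonstarters. The plateau is your customary hour, and H. somni could be the response still to come. You might discard a serviceable medium.

In cattle swabs, this supposedly CO₂- and supplement-dependent organism can increase in that broth, peaking near 14 hours. Mannheimia haemolytica has levelled off by about 8, and total 16S by 10. Even the cattle evidence is slight, so for bison this is only a suspicion.

To settle it, take culture-positive and culture-negative bison swabs, and pellet 1 mL at inoculation and at two-hour intervals from 8 through at least 16 hours. Plot H. somni qPCR for the groups separately. If the positives rise late and clear the negatives, move your harvest to their peak.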